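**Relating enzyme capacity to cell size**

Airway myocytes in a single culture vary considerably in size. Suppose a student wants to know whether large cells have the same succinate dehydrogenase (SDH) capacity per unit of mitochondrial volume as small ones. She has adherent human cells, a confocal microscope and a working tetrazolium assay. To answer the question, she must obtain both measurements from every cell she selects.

Most people would begin by loading MitoTracker Green, washing well and running the assay, trusting its artificial electron carrier to bypass any disturbance of respiration. Yet just 15 minutes at 200 nM can lower maximal SDH activity under those conditions. Binding to mitochondrial thiols might explain this, although the cause is unproven. The resulting traces may look perfectly linear while understating capacity.

The student should instead express matrix-targeted GFP, which does not measurably change the rate. She applies CellLight Mitochondria-GFP for 24 hours, washes, and leaves the cells without serum for 48 hours. A little over half should be labelled. Choosing evenly fluorescent cells that do not overlap, she finds the mitochondrial fraction of cell volume from deconvolved, thresholded stacks. She then records optical density (OD) at 570 nm during the assay and subtracts the slope obtained without succinate:

Activity per mitochondrial volume = (net ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm × volume fraction).

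GFP fractions exceed those from MitoTracker Red, and which is truer is unknown. Because the labelling evidence is narrow, she should also confirm that unlabelled cells give matching rates.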